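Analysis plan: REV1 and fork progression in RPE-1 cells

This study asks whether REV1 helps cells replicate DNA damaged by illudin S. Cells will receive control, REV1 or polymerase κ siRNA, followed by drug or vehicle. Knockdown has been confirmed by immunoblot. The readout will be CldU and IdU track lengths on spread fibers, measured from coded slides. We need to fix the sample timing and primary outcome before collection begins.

Illudin S needs metabolic activation, which probably explains why its effect on replication keeps growing after removal. An immediate second pulse could therefore miss a requirement for REV1. We will give the lag priority over keeping tracks joined.

**Timing.** Undamaged cells will receive CldU (25 µM, 30 minutes), a wash, and illudin S (50 ng/ml, one hour). After washout, they will spend three hours in plain medium before IdU (250 µM, 30 minutes), a cold PBS rinse and collection.

**Pilot.** Because this interval is not established for RPE-1 cells, we will first examine gaps of zero, one and three hours. The shortest that clearly distinguishes polymerase κ depletion from control siRNA will become the final interval. We will avoid much longer gaps, which may mix slowing with fork collapse.

**Outcome.** Each condition will be summarized as median IdU length divided by median CldU length, with both distributions shown. Isolated tracks count, and neighboring tracks will not be assigned to one fork.

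**Validity.** Identically timed vehicle samples for every siRNA should give values near one. Since treated control cells may do likewise, shortening after polymerase κ depletion will be our evidence of drug activity.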